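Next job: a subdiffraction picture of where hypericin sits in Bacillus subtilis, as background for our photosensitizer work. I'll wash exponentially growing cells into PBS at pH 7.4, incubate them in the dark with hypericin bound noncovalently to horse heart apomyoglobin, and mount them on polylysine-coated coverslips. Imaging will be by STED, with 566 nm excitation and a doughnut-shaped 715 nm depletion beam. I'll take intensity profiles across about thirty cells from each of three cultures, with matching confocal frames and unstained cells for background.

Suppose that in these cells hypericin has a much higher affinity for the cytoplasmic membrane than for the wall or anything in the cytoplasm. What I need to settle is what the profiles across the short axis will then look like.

Let's draw the cell end-on, as a cylinder roughly 0.8 to 0.9 µm wide with a labelled membrane just inside the wall. A scan across it looks along the membrane at each edge, collecting a lot of signal, and passes straight through the upper and lower surfaces in the middle, collecting less. The doughnut sharpens the image laterally but leaves the axial depth at roughly 600 nm, so those surfaces still contribute.

Now we should ask whether apomyoglobin could dictate the location. It would have to hold on to hypericin throughout the incubation and itself stick to the cell. But the binding is noncovalent and of modest, roughly micromolar, affinity, so the dye can exchange onto a membrane that binds it strongly. The protein need not even cross the wall, since released hypericin can. The carrier mainly keeps the dye monomeric and fluorescent, and any complex left in solution should add diffuse background without moving the peaks.

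We might also worry that imaging a photosensitizer damages the cell. It can, but erasing the pattern would require gross membrane disruption or heavy bleaching within one scan. Hypericin should remain in the lipid even if the membrane becomes leaky, and it absorbs very little at 715 nm. First scans of freshly mounted cells should therefore be representative.

So we expect two peaks, one at each edge, roughly 0.7 to 0.8 µm apart, with a lower but nonzero signal between them. In STED each might be roughly 100 nm wide, depending on depletion power, while confocal will give broader humps and a shallower dip. The central signal need not mean cytoplasmic dye, and a line running along a septum will be bright across the middle. Because wall and membrane lie only tens of nanometres apart, the profiles alone will show envelope localization without distinguishing those two layers.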